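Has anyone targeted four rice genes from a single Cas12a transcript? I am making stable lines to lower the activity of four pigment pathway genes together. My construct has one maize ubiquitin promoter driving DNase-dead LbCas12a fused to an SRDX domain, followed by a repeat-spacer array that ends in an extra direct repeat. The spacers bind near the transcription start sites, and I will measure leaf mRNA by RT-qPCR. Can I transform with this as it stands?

Most people would start with exactly that compact, single-transcript construct, and here it is a sensible choice. The layout falls short when the goal is to mutate both alleles of several genes in T0 rice. For that job, you would use a separate Pol II guide cassette with hammerhead and HDV ribozymes on each crRNA.

Your enzyme, however, is a DNase-dead repressor. It still processes its array, and it lowers transcription by binding, so the yield of biallelic mutations does not enter into your experiment. Single-transcript designs are effective for repression.

Transform as planned and recover several independent lines, along with controls carrying the same fusion and nontargeting spacers. Sample leaves of the same age, normalize all four transcripts to stable reference genes, and keep the lines with the best combined knockdown. If one gene barely responds, try a different spacer near its start site. Reports on construct performance vary from group to group, so let those measurements confirm that yours works before you interpret any change in color.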